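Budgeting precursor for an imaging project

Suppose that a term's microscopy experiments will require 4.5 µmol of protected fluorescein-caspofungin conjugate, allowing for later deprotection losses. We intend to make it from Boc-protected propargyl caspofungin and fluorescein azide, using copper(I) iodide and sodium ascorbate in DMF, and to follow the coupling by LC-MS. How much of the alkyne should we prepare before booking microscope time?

Product equals precursor multiplied by yield, so the precursor needed is 4.5 µmol divided by the yield. Without a ligand, that yield can be zero despite Boc protection, and then no amount suffices. With 2,2′-bipyridine it can reach about three quarters, giving 4.5 ÷ 0.75 = 6 µmol.

Other labs' outcomes are mixed, so check before committing everything. Run a small reaction with bipyridine, trying 0.2 equivalents, beside a tiny one identical but for the ligand, and compare them by LC-MS after four hours. Prepare 6 µmol plus a margin, and plan the coupling with bipyridine.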